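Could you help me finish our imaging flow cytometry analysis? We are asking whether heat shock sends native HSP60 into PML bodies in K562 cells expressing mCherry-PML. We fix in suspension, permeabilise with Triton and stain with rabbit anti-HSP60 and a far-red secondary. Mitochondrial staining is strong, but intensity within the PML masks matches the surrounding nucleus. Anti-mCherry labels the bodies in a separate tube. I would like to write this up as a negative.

First establish that anti-HSP60 works inside those bodies. Its epitopes could be hidden there even though mitochondria stain and anti-mCherry gets in.

Add heat-shocked tubes expressing GFP-HSP60, with and without mCherry-PML. Omit the mitochondrial presequence from the construct while preserving the epitopes, and stain exactly as before. Gate on cells with GFP-enriched PML bodies, then compare background-subtracted body-to-nucleoplasm ratios in green and far-red.

If far-red follows green, your data support no detectable enrichment. If only green rises, or GFP never enters the bodies, recruitment remains unresolved however many events you collect.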